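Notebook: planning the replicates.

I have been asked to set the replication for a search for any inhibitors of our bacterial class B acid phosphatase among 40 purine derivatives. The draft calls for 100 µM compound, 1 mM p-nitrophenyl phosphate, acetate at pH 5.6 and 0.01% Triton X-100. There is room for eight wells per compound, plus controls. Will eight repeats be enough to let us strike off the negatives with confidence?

Those eight wells would be copies of one condition. Repetition tells me precisely what happens there, but if an effect shrinks or changes sign elsewhere, tighter error bars will never reveal it. I could end up very sure that a derivative does nothing in acetate, and wrongly cross it off as a non-inhibitor.

With these phosphatases, pH is the variable to try first. Class B inhibition can be much weaker at the acidic optimum, and a class C enzyme can actually be stimulated there by something that inhibits it at pH 8. There are few data and no established explanation, so I can't guess which purines might do likewise.

I'll therefore put four wells at pH 5.6 and four in Tris at pH 8. Each set gets its own vehicle controls, enzyme-free blanks and linear incubation time, with an NaOH stop for both. I won't average across pH, since stimulation could cancel inhibition. A derivative stays if either set of four shows reproducible inhibition beyond control scatter.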